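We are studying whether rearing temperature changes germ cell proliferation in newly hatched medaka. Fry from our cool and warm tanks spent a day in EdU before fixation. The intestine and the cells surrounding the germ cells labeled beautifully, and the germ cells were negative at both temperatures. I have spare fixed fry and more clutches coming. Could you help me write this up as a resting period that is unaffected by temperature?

First count germ cells at ages spanning your exposure, because rising numbers without labeling mean the assay failed. In larval zebrafish, EdU baths can miss dividing germ cells despite bright soma. Reports vary, and medaka need their own check.

Stain spare fry for Vasa and phospho-histone H3, which needs no uptake, using tyramide amplification titrated against a no-primary control. Include nucleus-wide signal, since counting only metaphase and anaphase misses prophase cells. Compare 100 × positive germ cells / all germ cells between temperatures at matched developmental stages, treating it as a relative index.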